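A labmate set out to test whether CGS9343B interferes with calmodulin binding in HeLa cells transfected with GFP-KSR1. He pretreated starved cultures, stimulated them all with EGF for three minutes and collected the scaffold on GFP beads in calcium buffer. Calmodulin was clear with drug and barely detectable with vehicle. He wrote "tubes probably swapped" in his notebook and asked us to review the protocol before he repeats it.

The labels may well be correct. In overexpressing fibroblasts, EGF rapidly drives calmodulin off KSR1, and this antagonist prevents the loss without raising resting binding. That contrast can last through a pulldown. Repeating only stimulated samples cannot show whether the same happens here.

He should confirm calcium dependence with 1 mM calcium versus 1 mM EGTA, then sample drug-free cells at 0, 1, 5 and 10 minutes of EGF. At a time when the change is complete, he should test drug and vehicle with and without EGF in three or more independent runs. After normalizing calmodulin to captured KSR1 and setting resting vehicle to 1, he should subtract each resting value from its stimulated partner. About −1 indicates complete release, and about 0 with unchanged resting binding indicates a block.

Viability, protein levels, resting MEK and ERK binding, and receptor activation also need checking. Imaging can show whether membrane signaling falls. Because the precedent is one drug in one line, broader claims require an unrelated antagonist and endogenous KSR1.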